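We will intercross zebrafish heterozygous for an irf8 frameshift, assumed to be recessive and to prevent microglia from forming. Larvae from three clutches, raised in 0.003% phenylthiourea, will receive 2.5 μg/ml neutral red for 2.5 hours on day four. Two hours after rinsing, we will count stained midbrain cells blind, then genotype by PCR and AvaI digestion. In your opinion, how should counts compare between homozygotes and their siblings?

Neutral red is a weak base that crosses membranes and becomes trapped in acidic compartments. Larval microglia have large lysosomes from digesting dying neurons, so they stand out as dark red cells in the optic tectum. By day four they have colonized the midbrain, and the proposed staining and rinse should make them easy to count.

One might wonder about phenylthiourea, which affects thyroid function and some aspects of development as well as blocking pigment. To change the answer, it would have to nearly eliminate stained microglia in the siblings or restore them in the mutants. At this standard concentration, microglia stain readily, and there is no reason to expect it to bypass the need for Irf8. All genotypes also share the same exposure, so a modest effect would not obscure an essentially all-or-none difference. Counting before genotyping guards against scoring bias, and three clutches will show whether the pattern is consistent.

Homozygotes should therefore have no stained midbrain microglia, or almost none, while their siblings should have roughly a few dozen each. Because the allele is recessive, heterozygotes and wild types should have similar counts. In each clutch, expect two clearly separated groups: about one quarter of larvae at or near zero, which the AvaI digest should identify as homozygous mutants, and three quarters with normal counts, made up of heterozygotes and wild types at about two to one.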